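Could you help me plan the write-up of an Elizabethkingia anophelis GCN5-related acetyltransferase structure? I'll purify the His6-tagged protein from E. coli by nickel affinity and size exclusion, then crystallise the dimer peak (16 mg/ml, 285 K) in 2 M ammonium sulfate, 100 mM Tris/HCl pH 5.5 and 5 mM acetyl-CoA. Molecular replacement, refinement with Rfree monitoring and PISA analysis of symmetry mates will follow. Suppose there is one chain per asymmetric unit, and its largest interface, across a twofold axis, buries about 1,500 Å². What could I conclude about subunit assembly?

PISA's energy estimates were calibrated mainly on soluble, folded proteins whose assemblies are held together by protein contacts. The method assumes that the solution assembly survives crystallisation and that the modelled surfaces belong to the native protein. A compact bacterial acetyltransferase fits that description well. One chain per asymmetric unit is no obstacle, because the twofold axis of a symmetric dimer often coincides with a crystallographic axis.

One concern is that 2 M ammonium sulfate at low pH could favour a packing contact that resembles a dimer. To mislead, this contact would have to replace or outrank the interface already holding the purified dimer together. That is unlikely, since concentrated protein and sulfate generally favour existing associations, and 1,500 Å² per subunit is well above most lattice contacts. If the figure is the total for both chains, 750 Å² each is less decisive, so the convention should be stated.

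The His6 tag or acetyl-CoA could also inflate the interface, but would have to supply a substantial share of it. Tags are usually disordered, and recalculating with native residues alone would expose either contribution.

The reasonable conclusion is that the enzyme is a homodimer, with the twofold-related pair very probably representing the dimer seen by size exclusion. The write-up should give the symmetry operator, area per subunit, interface residues, PISA dissociation energy and margin over the next largest contact, alongside the calibrated elution mass. Whether catalysis requires dimerisation remains a separate question.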